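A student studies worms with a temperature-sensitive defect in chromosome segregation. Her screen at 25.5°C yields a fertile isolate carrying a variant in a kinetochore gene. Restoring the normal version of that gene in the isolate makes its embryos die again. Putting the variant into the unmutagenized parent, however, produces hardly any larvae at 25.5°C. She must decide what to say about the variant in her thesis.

**Question 1. Has she shown that the variant does nothing by itself?**

No. Reversion shows that the isolate needs it, but other variants may have supplied additional help. Alone, it could improve segregation while leaving too many errors for survival. Hatching would then stay near zero and conceal the improvement.

**Question 2. Which experiment would reveal such an effect?**

She should test the parent at 25°C, 24.5°C and onward until larvae begin to appear, since a modest benefit there can tip embryos into survival. Having fixed that range, she should assay parent, isolate and edited lines side by side at each half degree through 25.5°C. She needs matched shift timing, measured plate temperatures and each mother's hatched fraction, with all conditions reported.

**Question 3. What if the recreated variant outperforms the parent only on cooler plates?**

Once independent lines confirm this, she can call it a partial suppressor. The isolate's stronger rescue would suggest helpers without identifying them. How often suppressors behave this way is not established, so other candidates need their own tests.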